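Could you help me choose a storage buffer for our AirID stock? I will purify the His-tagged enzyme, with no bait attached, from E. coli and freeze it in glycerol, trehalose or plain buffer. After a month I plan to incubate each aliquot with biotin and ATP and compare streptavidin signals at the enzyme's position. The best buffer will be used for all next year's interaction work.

Change the readout before you freeze anything. Unfused AirID from E. coli shows no detectable biotin band even when active, so all three buffers could appear to have ruined it.

Compare how well the aliquots label another protein. Pick one that carries AviTag, the BirA acceptor peptide, is not yet biotinylated and runs apart from AirID. Combine 1 µM of it with 2 µM enzyme, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride for 30 minutes at 37 °C. That very low ATP level suits radiolabel detection, so try more if your blot is weak. Settle the conditions on fresh enzyme, and use shorter incubations if the signal saturates.

After storage, run the aliquots together with a no-enzyme control, probing for both biotin and the His tag. Substrate labelling demonstrates catalysis only. Before the interaction work, separately check that a bait fusion labels a known partner.

Choose the buffer that preserves the most substrate labelling for the same amount of enzyme.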